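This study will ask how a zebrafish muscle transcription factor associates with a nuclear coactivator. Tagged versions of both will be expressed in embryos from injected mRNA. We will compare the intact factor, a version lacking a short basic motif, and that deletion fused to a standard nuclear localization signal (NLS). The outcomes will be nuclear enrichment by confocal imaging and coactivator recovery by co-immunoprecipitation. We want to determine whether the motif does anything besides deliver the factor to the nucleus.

**Primary comparison.** Inference will rest on wild type versus a mutant with alanine at position three of the four-residue NLS core, the position importin depends on least. This mutant will carry no additional NLS. If a nuclear paralog associates weakly, its third residue will be introduced in a second mutant.

**Rationale.** The fusion cannot establish an import-only role. For tagged Arabidopsis VIN3 and VAL1 overexpressed in HEK293T cells, even a distant NLS restores the deletion's co-IP, whereas a single change in the native motif largely or wholly eliminates co-IP despite nuclear localization. Whether our zebrafish pair behaves similarly is unknown.

**Eligibility and controls.** Only well-expressed mutants confirmed as nuclear by imaging will be interpreted. Cytoplasmic mutants will be replaced with another substitution. Inputs will be matched, and each run will include the deletion, the fusion and the tag alone.

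**Decision rules.** Preserved co-IP will be reported as leaving the binding role unresolved, since the remaining basic residues could support both import and binding. Lost co-IP will mean that nuclear location is insufficient for association, and we will then assay purified proteins, with and without importins, before proposing direct contact.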